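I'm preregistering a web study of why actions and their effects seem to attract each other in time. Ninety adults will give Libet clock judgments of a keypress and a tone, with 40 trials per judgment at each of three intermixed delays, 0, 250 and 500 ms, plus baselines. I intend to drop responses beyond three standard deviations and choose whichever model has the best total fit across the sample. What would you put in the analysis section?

Your data will come from people who experience two events and must report just one. Answers that occasionally belong to the other event pull the mean inward by about their frequency times the delay, just as perceptual attraction would. A model of these false reports fits approximately 20% of online participants best, most likely because they mix the events up. It can top the total fit even when causal inference does better for most individuals, so your overall winner could misrepresent the majority.

Remove the trimming rule, which can erase the responses that distinguish these accounts. Graph each participant at 250 and 500 ms, checking whether stray answers follow the other event or fall equally on both sides. The latter needs a lapse term.

A serviceable comparison uses each participant's AIC for a baseline null, causal-inference variants, and the mixture (1 − p) × requested-event density + p × other-event density. Simulate recovery with your 40 trials and 2–4% errors.

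Because the mixture group may have real binding too, preregister results both retaining and omitting it.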